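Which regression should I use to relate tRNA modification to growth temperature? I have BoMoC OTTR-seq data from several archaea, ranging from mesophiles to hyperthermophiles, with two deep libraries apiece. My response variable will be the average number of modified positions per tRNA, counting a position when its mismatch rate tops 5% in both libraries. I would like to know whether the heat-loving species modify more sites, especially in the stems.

**Best answer:** Fix the counts before fitting anything, because they could manufacture your trend. With this protocol, G and C have higher background than A and U, often over 5% without any apparent modification. Hyperthermophiles have especially GC-rich tRNA stems, which gives them more opportunities for false calls.

Requiring both libraries won't help much, since systematic errors repeat. Nor is a significance test enough, even one tailored to each base, because deep coverage makes the noisier unmodified sites significant. The rate threshold itself has to differ by base.

Rebuild each species' counts as follows.

1. Set precursor reads aside. At each mature position, divide non-reference reads k by coverage n.
2. Group positions by reference base, and use each group's 75th-percentile rate as its background t.
3. Calculate p = BetaCDF(t; k + 1, n − k + 1) and adjust by Benjamini–Hochberg.
4. Count a site as high-confidence only if adjusted p < 0.05 and the rate is **over 10% at G or C, or over 5% at A or U**.
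5. Tabulate the remaining significant sites as moderate-confidence. They mix noise with partial or weakly detected modifications.
6. Use tRNAs with established maps to recognize recurring shadow signals near strong modifications and in short repeats, then remove those. Keep real neighbors such as m¹I57 and m¹A58.
7. Graph rates by base on a log axis, separating known modifications from other sites. Raise a threshold if substantial background lies above it, and verify that expected signals such as m¹G37 survive. This matters because the thresholds are empirical and their error rate hasn't been independently measured.

Now regress the high-confidence counts on temperature, accounting for relatedness, and repeat with the moderate tier added. Distrust a slope that appears only with weak G/C sites included. Describe your response as detectable modifications, because pseudouridine, dihydrouridine and ribose methylations largely escape this assay.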